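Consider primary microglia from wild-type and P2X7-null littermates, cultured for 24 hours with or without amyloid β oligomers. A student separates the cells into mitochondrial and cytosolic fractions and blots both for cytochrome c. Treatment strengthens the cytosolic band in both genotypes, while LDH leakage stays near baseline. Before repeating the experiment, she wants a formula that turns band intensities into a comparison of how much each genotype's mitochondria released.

Start by following the protein. Let a cell's mitochondria initially hold an amount T. They release R, of which a fraction f leaves in microvesicles. If the total is conserved, the mitochondrial, cytosolic and vesicular amounts are M = T − R, C = (1 − f)R and V = fR.

Both C and the familiar ratio C/(C + M) = (1 − f)R/(T − fR) depend on f. Algebraically, doubling release while exporting half leaves C unchanged, and exporting more makes it fall. Vesicle loading appears to depend on P2X7, so f cannot be assumed equal between genotypes. Nor does low LDH make f zero, since vesicles bud from intact membranes.

However, 1 − M/T = R/T contains no f. Each genotype's untreated mitochondria estimate its T, which leads to this procedure.

1. Recover detached cells from every well's medium at 800 × g for 10 minutes at 4°C, and combine them with the attached cells.
2. Obtain V by spinning that supernatant at 10,000 × g for roughly 30 minutes. Lyse the pellet and add a constant standard, such as 1 µg of carbonic anhydrase.
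3. Count and fractionate the cells, optimizing digitonin per genotype, and blot all three fractions at known cell equivalents.
4. Define m as M divided by a treatment-insensitive marker such as VDAC. Percentage loss is then L = 100 × (1 − m_treated/m_untreated).
5. Present L(wild type) − L(null) in percentage points, with its confidence interval across independent cultures, beside C and V.

Finally, test the assumptions. Conservation implies (C + V)/(M + C + V) = R/T, so its rise with treatment should rank the genotypes as L does. A shrinking total may reflect degradation, reduced synthesis or uncollected protein, in which case assay the remaining medium and interpret L as net depletion. Export itself is only thinly documented, so measure vesicular cytochrome c directly and probe the pellet for mitochondrial markers, since mitochondria and apoptotic bodies can sediment there too.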